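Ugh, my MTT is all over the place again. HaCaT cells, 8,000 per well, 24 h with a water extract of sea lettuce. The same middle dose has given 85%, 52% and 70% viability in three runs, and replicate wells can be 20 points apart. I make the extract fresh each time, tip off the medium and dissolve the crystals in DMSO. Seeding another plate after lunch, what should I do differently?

Stop tipping off the medium. My best bet for replicates 20 points apart is that loose formazan and weakly attached cells are leaving with it. Tilt the plate and pipette slowly from the wall, leaving the same small residue in each well. Add 100 to 150 µL DMSO, shake for 10 to 15 minutes in the dark, and check for crystals and bubbles before reading at 570 nm, subtracting 650 nm if you can.

Uneven seeding is next, because HaCaT cells clump. This afternoon, trypsinise to single cells, remix the suspension every couple of columns, and rest the plate on the bench for 20 minutes before incubating. Fill the outer wells with PBS and use six replicates per dose.

The swing between runs could also come from making the extract fresh, since pieces of sea lettuce differ. Make one batch from pooled, dried, ground material at a fixed ratio, time and temperature. Spin, sterile filter and freeze single-use aliquots. Give every well the same volume of water, at most 10%, and check the top dose's pH and osmolality, as sea salt comes along too.

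Seaweed extracts can also reduce MTT directly, so include cell-free wells at each dose. After treatment, gently replace the medium in all wells with fresh medium containing 0.5 mg/mL MTT, and incubate for a fixed three hours.

To tell these apart, look at the wells before dosing and again before and after removing the MTT. Patchy cells at the start mean seeding, vanishing crystals mean handling, and purple cell-free wells mean interference. Tight replicates with shifting run averages point to the extract or the cells' starting confluence. Aim for a CV below 10% in untreated wells. If you still lose crystals, switch to resazurin or WST-8, which you read without removing the liquid.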